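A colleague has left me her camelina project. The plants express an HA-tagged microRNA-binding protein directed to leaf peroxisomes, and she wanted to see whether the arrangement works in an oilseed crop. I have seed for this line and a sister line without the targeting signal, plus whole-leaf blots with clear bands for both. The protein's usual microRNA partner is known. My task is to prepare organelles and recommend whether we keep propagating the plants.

A peroxisomal band comes from protein that was imported and then neither destroyed nor lost before harvest. Delivered RNA can remain after its carrier has gone. So an HA fusion that is obvious in leaves could work well and scarcely show in my organelles, even with an antibody to the protein. I should base my recommendation on the microRNA.

I will prepare both lines together, each from about 20 grams of fresh leaves that have never been frozen, and split the material for RNA and protein. I want the microRNA in both leaf extracts, similar hydroxypyruvate reductase recovery, and peroxisomal microRNA only in the targeted line, repeated across independent harvests.

For the fusion I will run a separate blot with more peroxisomal protein than for the marker, settling the amount by loading series and noting the difference.

If the cargo arrives, we keep the plants whatever the band looks like. If both are undetectable, I will write "import unproven" and examine C-terminal accessibility. The little evidence available comes from Arabidopsis, so these controls must establish it for camelina.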